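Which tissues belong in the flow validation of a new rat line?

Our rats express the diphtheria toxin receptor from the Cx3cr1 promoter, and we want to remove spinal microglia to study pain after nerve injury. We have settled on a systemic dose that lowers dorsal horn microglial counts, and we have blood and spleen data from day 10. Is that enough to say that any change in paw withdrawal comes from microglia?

It is not enough, because injected toxin can kill receptor-bearing cells anywhere, and peripheral cells may respond more readily than those in the cord. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, lung interstitial macrophages disappear at around a tenth of the dose that reduces microglia and can recover within a week. That ratio is not established for rats, so measure your own.

Start by mapping Cx3cr1 across rat organs with expression data or staining. Let that determine your tissue list, giving priority to cells with strong current expression. Include lung, and expect gut and kidney to be candidates.

Next, give vehicle, a tenth, a third and the whole of your working dose, with toxin-treated nontransgenic littermates as controls. Take cord and peripheral organs together on days 1, 3 and 7 and during pain testing. Count each population in absolute terms with markers validated in rats, keeping interstitial macrophages apart from alveolar ones.

If a low dose removes peripheral cells but spares microglia throughout, include it in the pain experiment. Changed withdrawal there argues against microglia being the sole cause. Unchanged withdrawal still leaves other high-dose effects possible.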